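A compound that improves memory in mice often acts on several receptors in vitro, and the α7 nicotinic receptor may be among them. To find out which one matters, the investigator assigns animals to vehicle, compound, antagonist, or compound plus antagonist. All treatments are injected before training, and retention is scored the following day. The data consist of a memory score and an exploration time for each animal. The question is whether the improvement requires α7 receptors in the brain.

The decision that matters most is the choice of blocker, which should rest on measured brain occupancy. The customary antagonist, methyllycaconitine (MLA), enters the brain poorly, and 10 mg/kg may occupy only about a sixth of mouse brain α7 receptors. Under simple competition, occupying a fraction f raises the agonist concentration needed by 1/(1 − f). This is about 1.2-fold at one sixth and 50-fold at 98%. Because some agonists work at low occupancy, an α7 effect can easily survive MLA, however many animals are tested.

1. Select a blocker that reaches the brain. NS-6740 desensitizes α7 with little channel opening, and 10 mg/kg subcutaneously can nearly saturate it in mice.
2. Confirm in vitro that it inhibits your compound's α7 currents. Test the compound's other targets too, since micromolar NS-6740 inhibits 5-HT3A receptors.
3. Dose about four separate animals per dose, plus vehicle controls, using the behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract nonspecific binding defined with excess MLA.
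4. Calculate percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). Verify stability across incubation times, because dissociation lowers the estimate.
5. Give a nearly saturating blocker dose ten minutes before a low, reliably effective compound dose, and train thirty minutes after the compound.
6. Show that the blocker alone leaves memory and exploration unchanged, and that it blocks a known α7 agonist on this schedule.

Loss of the benefit supports α7 involvement. Persistence counts against it only after brain blockade is verified. Knockouts provide an independent check, since NS-6740 may spare signaling that needs no channel opening.

The low MLA estimate rests on thin evidence, and results differ among laboratories, so include MLA in your own occupancy assay. When MLA does block an effect, that result remains informative.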